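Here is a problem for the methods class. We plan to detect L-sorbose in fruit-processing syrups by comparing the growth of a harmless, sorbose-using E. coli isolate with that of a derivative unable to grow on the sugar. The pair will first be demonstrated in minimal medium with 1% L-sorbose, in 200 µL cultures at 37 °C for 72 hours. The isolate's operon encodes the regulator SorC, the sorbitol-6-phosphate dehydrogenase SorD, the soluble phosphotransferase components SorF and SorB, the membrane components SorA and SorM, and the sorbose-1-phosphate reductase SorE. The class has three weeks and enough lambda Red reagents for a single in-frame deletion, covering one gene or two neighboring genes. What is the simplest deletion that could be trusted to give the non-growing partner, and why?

Sorbose is imported as sorbose-1-phosphate, reduced by SorE to sorbitol-6-phosphate, and oxidized by SorD to fructose-6-phosphate. A trustworthy deletion must remove a step that nothing else in the cell can supply.

Deleting sorF and sorB is doubtful, because the related mannose system may lend its soluble components. Deleting sorD is also doubtful, because the sorbitol operon encodes an equivalent enzyme, SrlD. Removing SorC leaves every catalytic gene intact, so basal expression or a promoter mutation could restore growth.

The obvious choice is then sorA with sorM, since a sugar that cannot enter cannot feed the cell. But 1% sorbose is 10 g/L divided by 180 g/mol, or about 56 mM, and the incubation lasts three days. The glucose and fructose phosphotransferase systems can accept sorbose, and at that concentration even inefficient uptake could feed the intact downstream enzymes. A transport mutant might look negative overnight yet grow by 72 hours.

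Removing SorE blocks the pathway whichever of these systems admits the sugar, and E. coli has no evident substitute for this reductase. Deleting a neighbor as well would add little. The drawback is that sorbose-1-phosphate may accumulate and inhibit the cells. That does not spoil a non-growing control on sorbose alone, although it could slow growth on other sugars in a syrup.

The best choice is therefore a single in-frame deletion of sorE. The parent should grow while the mutant stays flat for 72 hours, with good but not complete confidence, since the isolate could carry an unrecognized reductase. Before interpreting syrups quantitatively, the class should compare both strains on the syrup's main sugars with and without added sorbose, because inhibition could exaggerate the growth difference.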